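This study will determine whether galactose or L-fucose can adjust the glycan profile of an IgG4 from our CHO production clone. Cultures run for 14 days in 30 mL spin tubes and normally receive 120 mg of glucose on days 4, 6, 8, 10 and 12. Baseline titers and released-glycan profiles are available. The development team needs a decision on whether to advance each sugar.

**Rationale.** The dose variable will be the fraction of fed sugar, by mass, supplied as precursor. Boluses added to an intact glucose feed can understate effects enough to eliminate a useful sugar, however well replicates agree.

1. **Set the levels.** The fraction f will be 10, 21, 42 or 83% for galactose and 8, 17, 33 or 67% for fucose, in triplicate. Controls will receive glucose alone. Any combination will stay below about 85% total replacement.

2. **Prepare the feeds.** All five feeds will contain f × 120 mg of precursor and (1 − f) × 120 mg of glucose. Each volume equals mass divided by stock concentration. With 100 mg/mL stocks, 33% requires 396 µL of fucose and 804 µL of glucose.

3. **Check the approach.** Reports from different laboratories conflict, and existing evidence cannot distinguish glucose competition from dose and timing. Parallel tubes will therefore receive the same precursor amounts and schedule plus the full 120 mg of glucose. A larger shift with replacement would support a role for the ratio.

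4. **Monitor the cultures.** We will measure residual glucose, viability and osmolality before feeding. If glucose is exhausted, we will reduce f and record the change, because routine top-ups would distort the ratio. Fucose needs particular attention as it supplies little energy.

5. **Calculate the responses.** We will report galactosylation, titer and complex afucosylation. The last is total afucosylated minus high-mannose glycans, with subtraction preceding normalization to controls, since fucose can reduce both.

6. **Select a condition.** The lowest f giving a useful shift at acceptable titer will advance. For fucose we anticipate a middle level, because high levels can sacrifice roughly a fifth of titer. No sugar will be rejected on bolus data alone.

7. **Confirm the choice.** Hits will be repeated with this clone in pH-controlled bioreactors, where effects may be considerably larger.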